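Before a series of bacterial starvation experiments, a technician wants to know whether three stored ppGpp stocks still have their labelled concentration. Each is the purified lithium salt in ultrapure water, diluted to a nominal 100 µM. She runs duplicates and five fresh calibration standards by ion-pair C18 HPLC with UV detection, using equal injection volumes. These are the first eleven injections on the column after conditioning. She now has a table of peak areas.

A peak area arises from UV absorption summed over the time a compound takes to cross the detector. Absorbance is proportional to concentration, so at fixed flow and injection volume, area follows A = mc + b, where c is the injected concentration, m the slope and b the intercept.

Using this relation requires that integration capture the whole peak. That can fail after a few dozen injections of bacterial extract, when ppGpp may develop sharp and flat components, probably from deposited divalent metals. Such work calls for regular washing with 50 mM EDTA at pH 8.0, and sometimes anion exchange for weak signals.

Here, however, the column is new and has received only purified nucleotide in water. No extract has left deposits or contributed background, so ordinary external calibration applies, without either extra measure.

She should fit m and b to the five standards, inspect the traces as usual, and confirm that the samples lie within the linear range. Rearranging gives c = (A − b) / m. Averaging the duplicates and multiplying by the dilution factor yields each stock's concentration for comparison with its label.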